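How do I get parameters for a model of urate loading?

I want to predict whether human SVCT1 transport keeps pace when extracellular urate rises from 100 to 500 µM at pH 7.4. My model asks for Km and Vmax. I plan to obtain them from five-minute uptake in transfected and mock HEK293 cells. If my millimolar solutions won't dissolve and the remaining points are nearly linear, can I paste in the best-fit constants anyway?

You would build an almost arbitrary saturation point into the model, because nearly linear data determine only Vmax/Km.

To extend the range, consider pH 10. It dissolves millimolar urate, and SVCT1 in your cells can maintain five-minute tracer uptake there despite dianion formation. Compare 10 µM labelled urate at pH 7.4 and pH 10, matching sodium and subtracting mock uptake. If rates agree, the pH holds and cells remain intact, run up to 1.5 mM in Krebs–Ringer with 20 mM CAPS at pH 10. Check linearity with time and fit v = Vmax × S/(Km + S). You will reach only about half of Vmax, so record these as loose, pH 10 estimates.

Equal tracer rates don't establish equal Km, so your model also needs the pH comparison at about 500 µM. If that agrees too, use the constants provisionally and carry their uncertainty through the predictions. If either comparison fails or the cells are damaged, base the model on clearance, v/S, measured at pH 7.4 over the soluble range.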